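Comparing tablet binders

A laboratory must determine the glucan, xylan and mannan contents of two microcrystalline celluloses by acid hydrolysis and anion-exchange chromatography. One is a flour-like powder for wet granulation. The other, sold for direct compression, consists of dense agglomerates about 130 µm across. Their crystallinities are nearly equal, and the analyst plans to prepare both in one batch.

Despite similar crystallinity, dense agglomerates may outlast the customary one-hour swell, leaving glucan underestimated. Ball-mill and dry the coarse binder, then swell 5 mg in 50 µL of 72% sulfuric acid for four hours at room temperature. Add 1.45 mL of water and autoclave at 121 °C for one hour. Resistant grades should release considerably more glucose with little loss of xylose or mannose. Because this timing is provisional, include a one-hour comparison. Total the anhydro sugars against dry sample mass and report any deficit, which may remain several percent.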